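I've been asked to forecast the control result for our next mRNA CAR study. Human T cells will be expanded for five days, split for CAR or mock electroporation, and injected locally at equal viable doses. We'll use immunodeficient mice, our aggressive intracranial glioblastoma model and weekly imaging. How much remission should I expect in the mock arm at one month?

People will ask about electroporation damage, but both arms get the pulse and the same number of living cells.

I pause over the control being so nearly a complete therapy. If it accomplishes much of the job alone, the treatment has less left to demonstrate. It reminds me of the membrane anchor that, by an unknown route, can displace a protein before the experiment meant to release it has begun.

For remission to be masked, though, mock cells must actually cure mice. Unexpanded ones can clear roughly 80–100% of nearly resected subcutaneous tumours, which is why that design needs a readout on days 2–8. We are putting expanded cells against aggressive tumours in the brain, where the available evidence is that mock cells don't produce remission.

I'll forecast essentially none. That leaves room for any CAR cures to show, though I'll also track tumour growth and survival, since a working CAR may only delay these tumours.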